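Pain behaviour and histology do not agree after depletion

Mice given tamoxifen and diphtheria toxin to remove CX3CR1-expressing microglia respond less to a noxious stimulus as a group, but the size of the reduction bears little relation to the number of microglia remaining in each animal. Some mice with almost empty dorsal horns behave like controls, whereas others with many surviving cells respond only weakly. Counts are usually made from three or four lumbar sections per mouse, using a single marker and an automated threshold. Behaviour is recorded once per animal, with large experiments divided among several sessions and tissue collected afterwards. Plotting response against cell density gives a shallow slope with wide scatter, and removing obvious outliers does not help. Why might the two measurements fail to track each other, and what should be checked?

Most likely, both measurements are too noisy to correlate well. One behavioural test varies with session and handling, while a few thresholded sections can miss patchy depletion or count debris. Timing also matters, because microglia repopulate within days. The toxin also kills DRG macrophages, which can promote pain and recover sooner, so mice tested on different days may differ despite similar spinal counts.

First replot by session and by time from last toxin dose to testing and collection, keeping the outliers. Then recount blind, using eight to ten spaced L3 to L5 sections and Iba1 with PU.1 to identify real cells. Next time, balance groups across sessions, take baselines, repeat tests where the assay allows, and perfuse promptly. Run acute tests three days after the last dose, staining to confirm that DRG macrophages are back and microglia still depleted.

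If reliable measurements still disagree, dorsal horn cell number may not drive the effect. Check astrocyte activation, weight and rotarod performance, including toxin-treated Cre-negative controls. Depletion with PLX5622 provides a useful independent comparison.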